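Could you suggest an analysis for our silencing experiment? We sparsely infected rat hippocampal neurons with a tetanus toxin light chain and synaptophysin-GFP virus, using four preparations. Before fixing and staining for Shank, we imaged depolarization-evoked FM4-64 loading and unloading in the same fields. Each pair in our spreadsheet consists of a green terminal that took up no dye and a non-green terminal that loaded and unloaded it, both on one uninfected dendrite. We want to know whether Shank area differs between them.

Go ahead with the paired comparison. Neighbors are doubtful controls when missing GFP is the only evidence that they work, because toxin can cleave VAMP2 without visible reporter. Each of your controls recycled dye, so you already know it could release, and you do not need reporter-only cultures for this question.

Take the Shank area difference within each pair and average those differences by coverslip. Estimate the overall difference and its confidence interval, accounting for preparation. Report it as the difference between silenced terminals and their releasing neighbors.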